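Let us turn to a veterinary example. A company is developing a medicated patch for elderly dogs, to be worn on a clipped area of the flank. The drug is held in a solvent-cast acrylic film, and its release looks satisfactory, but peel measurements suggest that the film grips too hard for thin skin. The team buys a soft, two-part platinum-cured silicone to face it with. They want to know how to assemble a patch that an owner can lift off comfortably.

They should spread the silicone on the acrylic while it is still liquid and heat it there, say for 20 minutes at 80 °C. You might prefer to cure it separately and press the sheets together, but that weak join can leave silicone on the dog. Liquid probably anchors better because it wets the surface before setting. For a complete cure, get residual solvent below 1% first and apply 15–20 mg/cm², since 10 is marginal. Evidence across materials is thin, so they should peel samples, look for residue and recheck drug content.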